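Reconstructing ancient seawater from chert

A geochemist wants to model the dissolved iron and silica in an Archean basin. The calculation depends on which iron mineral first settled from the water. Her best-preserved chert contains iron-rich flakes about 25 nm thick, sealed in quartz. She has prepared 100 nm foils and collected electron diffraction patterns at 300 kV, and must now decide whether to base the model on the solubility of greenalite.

The model requires a secure identification, which these patterns may not provide. Quartz dominates them, and subtracting its reflections leaves extra spots from electrons diffracted by both crystals. She should record again, exploiting the faster amorphization of quartz. After testing a spare flake, since dose thresholds are unmeasured, she illuminates each flake and its surroundings at imaging intensity until the quartz spots become a halo near 4 Å. She then indexes the surviving sharp spots. Greenalite belongs in the model only if edge-on flakes show both 7.2 Å basal planes and a roughly 23 Å superlattice.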